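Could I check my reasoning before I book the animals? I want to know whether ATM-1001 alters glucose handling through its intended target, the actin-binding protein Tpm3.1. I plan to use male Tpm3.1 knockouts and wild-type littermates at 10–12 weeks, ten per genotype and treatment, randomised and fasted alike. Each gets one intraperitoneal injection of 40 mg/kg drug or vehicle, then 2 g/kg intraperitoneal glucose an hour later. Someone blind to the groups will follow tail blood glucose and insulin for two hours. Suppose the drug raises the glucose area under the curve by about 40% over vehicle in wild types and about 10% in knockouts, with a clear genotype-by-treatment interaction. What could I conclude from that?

Let's draw the four groups. Anything the drug does independently of Tpm3.1 should persist in knockouts, while anything requiring Tpm3.1 should disappear. The interaction tests exactly that difference.

Could we get it misleadingly? If knockouts were already severely glucose intolerant, they might have little room to worsen, and a larger baseline would shrink their percentage change. But the same absolute rise would need a fourfold baseline to turn 40% into 10%, which is implausible. We can check the vehicle curves and meter range for a ceiling.

We might also wonder whether lifelong Tpm3.1 loss changes drug exposure or sensitivity. It would have to remove most of the response, and we have no particular reason to expect that in littermates dosed alike.

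So we could conclude that ATM-1001 impairs glucose tolerance largely through Tpm3.1 in these males at this dose. Roughly three quarters of the effect is target dependent if the vehicle areas are similar. The remaining 10%, if distinguishable from zero, suggests a smaller independent action. Our insulin curves will help with mechanism, since lower insulin points to impaired secretion, while normal or higher insulin points to impaired action. The design supports booking the animals.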